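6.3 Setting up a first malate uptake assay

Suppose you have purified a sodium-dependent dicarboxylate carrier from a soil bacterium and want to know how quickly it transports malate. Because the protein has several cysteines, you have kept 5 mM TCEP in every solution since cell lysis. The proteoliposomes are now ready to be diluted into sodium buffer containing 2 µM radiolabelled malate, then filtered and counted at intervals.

Carrying the purification recipe into the assay may make a healthy carrier appear dead. TCEP is a tricarboxylate, and its size does not guarantee exclusion from a site that recognises two carboxylates. At 5 mM, be prepared for counts close to background.

A large excess makes even weak binding important. For simple competition, the fraction of activity remaining is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. With S equal to Km, a hypothetical Ki of 0.25 mM leaves about a tenth of the activity at 5 mM.

First, list every ingredient with two or more acidic groups, including carryover, and regard each as inhibitory until cleared. Next, prepare the vesicles without reductant or, if one is needed, with 5 mM β-mercaptoethanol or at most 0.5 mM TCEP. Finally, titrate each suspect alongside additive-free and protein-free samples, holding pH, sodium and potassium constant. Accept only concentrations that preserve the initial rate. This last step matters because the guidance derives from one protein, and not every polycarboxylate binds.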